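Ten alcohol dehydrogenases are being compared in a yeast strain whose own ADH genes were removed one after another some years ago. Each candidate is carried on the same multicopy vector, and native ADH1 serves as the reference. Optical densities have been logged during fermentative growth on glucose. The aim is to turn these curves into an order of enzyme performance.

During exponential growth, ln(OD) = ln(OD₀) + µt, so each fitted slope gives a rate µ. Let f(a) be the rate that enzyme activity a could sustain, and let H be the most that the rest of the host allows. As a rough model,

µ = min(f(a), H).

Whenever f(a) exceeds H, the curve reports H alone. If both a candidate and ADH1 clear that limit, their ratio is H/H = 1, however different their activities. Damage from successive deletions can lower H and pull more candidates into this tie. Replication merely measures H more precisely.

Exposing a low H requires a reference outside the host. Grow the wild-type parent under identical conditions, include an empty-vector baseline, and calculate

R = µ(ADH1 rescue)/µ(wild type).

If ADH1 is adequately expressed, R approximates H/µ(wild type). Expression and plasmid burden also affect R, so no exact cutoff follows. Still, a value far below one, together with tied candidates, indicates that H needs raising. Remake the necessary deletions with Cas9 in a healthy parent, measure R again, and rank all ten enzymes there.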